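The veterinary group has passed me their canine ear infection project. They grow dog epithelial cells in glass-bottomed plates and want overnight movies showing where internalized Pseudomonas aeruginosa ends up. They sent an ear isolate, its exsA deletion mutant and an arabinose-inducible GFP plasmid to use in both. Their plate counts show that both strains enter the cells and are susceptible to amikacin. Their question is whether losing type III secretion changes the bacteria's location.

The decision that matters most is which strain gets that plasmid. Inducing it can lower output from the type III secretion system (T3SS) and reduce cytoplasmic spread. A null mutant remains vacuolar either way, so using it in both could shrink the difference I am supposed to measure. Plate counts would not necessarily warn me.

The parent will get a T3SS-promoter GFP reporter, which needs no inducer. The inducible plasmid goes only into the mutant, since the reporter stays dark without ExsA.

I need a pilot, because the evidence rests on one background and one construct, and this isolate may differ. I will image the parent with each label and compare the fraction of invaded cells showing spread. I will also grow it with and without the inducible plasmid, each with and without arabinose, and trigger secretion with 2 mM EGTA. Precipitated supernatant proteins then go on a gel, normalized to culture density. I would accept a shared label only if secretion and spread both held up. Simply using less arabinose is not a proven remedy.

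For the movies, I will infect at a multiplicity of 10. At 3 hours, I will switch to medium with 200 µg/mL amikacin and propidium iodide. Between 3.5 and 3.75 hours, the mutant wells alone get 10% L-arabinose diluted tenfold, giving 1%. I will photograph hourly from 4 to 20 hours and score location only in invaded cells that exclude propidium iodide. I will not compare brightness across the two promoters.

My report must explain that the reporter overlooks parent bacteria whose T3SS stays off, so it undercounts those in vacuoles. The parent's figures will apply to T3SS-expressing bacteria. If the vets want the entire population, I will fix parallel wells for inside/outside antibody staining.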